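An inactive analogue is meant to reveal a drug's nonspecific toxicity. Yet PIR3.5, the control for the kinase inhibitor IPA-3, kills more cells than the inhibitor in certain leukaemia cultures, for unknown reasons. Subtracting that death would make the inhibitor look protective.

Bare steel has a similar job in tests of antiviral coatings. With prolonged wet contact, however, the metal can itself remove most recoverable virus, leaving a good coating little to add. Each reference has activity that gets deducted from the treatment.

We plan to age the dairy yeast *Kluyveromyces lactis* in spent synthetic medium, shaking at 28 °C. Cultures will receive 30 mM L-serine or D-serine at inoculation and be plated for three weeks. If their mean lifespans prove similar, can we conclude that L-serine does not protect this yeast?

Again, everything rests on a reference that could share the effect and so conceal it.

| Treatment | Reference | Outcome at risk of cancelling |
|---|---|---|
| IPA-3 | PIR3.5 | Cell death |
| Coating | Steel | Virus loss |
| L-serine | D-serine | Longer survival |

We might discard a protective supplement. In baker's yeast, D-serine is ineffective at 5 mM but gives intermediate lifespan extension at 10–30 mM. This is unexplained, since it cannot supply the serine requirement and leaves pH unchanged at 10 mM. For the dairy yeast it remains a suspicion. Add untreated and osmolarity-matched cultures, test both isomers across 5–30 mM, and compare each with untreated at every dose before interpreting the gap between them.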